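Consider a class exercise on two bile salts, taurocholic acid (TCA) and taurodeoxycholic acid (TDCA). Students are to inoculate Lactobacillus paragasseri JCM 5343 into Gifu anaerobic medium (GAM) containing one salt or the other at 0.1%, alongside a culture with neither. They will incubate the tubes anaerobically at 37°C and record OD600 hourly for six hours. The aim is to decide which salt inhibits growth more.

Equal doses in broth are appropriate for this comparison. The salt that calls for a lower dose or a move to agar is glycodeoxycholic acid (GDCA), which at 0.1% appears to solidify GAM over time, although the effect has not been formally studied. This exercise contains no GDCA. Both TCA and TDCA are usable at 0.1% with this strain for six hours, despite TDCA's close kinship with GDCA. Look for precipitate as in any turbidity assay, since it raises OD600. Run both salts at 0.1% and compare each curve with the control.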